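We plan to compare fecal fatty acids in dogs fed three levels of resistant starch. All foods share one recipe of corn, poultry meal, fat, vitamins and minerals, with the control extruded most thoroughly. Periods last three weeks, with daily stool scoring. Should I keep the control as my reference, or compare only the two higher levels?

It is fair to ask what fills the gap when a control has something removed, because a replacement can create differences of its own. In starch trials, about 45% dextrose can cause diarrhea, probably osmotic. The sick control's high fecal pH, low fatty acids and shifted microbiota then flatter the starch diets, which may hardly differ among themselves. Reports are mixed, so it is something to check wherever sugar is used.

That requires a large sugar load, though, and your recipe has none. Extrusion just makes more of the same starch digestible. Read your stool scores first, as you ordinarily would, and keep the control as your reference, with all three levels in the analysis.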